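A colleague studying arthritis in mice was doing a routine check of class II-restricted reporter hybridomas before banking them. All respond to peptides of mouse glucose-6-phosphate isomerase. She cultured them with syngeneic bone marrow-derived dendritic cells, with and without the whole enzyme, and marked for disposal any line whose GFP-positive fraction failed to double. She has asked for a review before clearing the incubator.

Save those lines until you have tested them on unloaded dendritic cells with MHC class II blockade versus isotype, each at 10 µg/mL. Mouse dendritic cells produce this enzyme and may present it unaided, leaving a good hybridoma little room to double its signal.

Bank any line whose isotype-minus-blockade difference clearly exceeds replicate scatter. Then offer the enzyme on syngeneic monocytes, where weaker baseline stimulation may expose a loading effect. Label the endogenous source as provisional until knockdown supports it, because the antibody cannot tell you which peptide is being seen.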